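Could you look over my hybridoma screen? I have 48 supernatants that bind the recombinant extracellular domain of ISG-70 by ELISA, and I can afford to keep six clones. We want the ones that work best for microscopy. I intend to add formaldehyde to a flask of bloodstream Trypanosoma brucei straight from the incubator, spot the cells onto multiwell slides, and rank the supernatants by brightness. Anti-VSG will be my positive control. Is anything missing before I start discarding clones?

That screen could make you throw away your best antibodies. ISG-70 sits beneath the VSG coat and can become undetectable when cells are fixed at 37°C. Your VSG control would still shine, so you would blame the clones. The probable cause is that formaldehyde links warm, moving VSG molecules together over their shorter neighbours. Adding Triton leaves those links intact and does not restore staining.

The change that matters most is to chill and wash the cells before fixing them.

1. Have the rotor at 4°C, with 6% paraformaldehyde and buffer on ice. Use PBS, pH 7.5, with 40 mM sucrose and 10 mM glucose, since cells short of energy can release VSG.
2. Tip the culture directly into five volumes of the icy buffer.
3. Pellet at 4°C, then give one more cold wash to clear the serum.
4. Gently take up the pellet in cold buffer and mix 1:1 with the fixative. Keep this 3% suspension at 0°C for 10 minutes.
5. Give two cold washes and let the cells attach to poly-lysine wells.
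6. Block for one hour with 5% BSA and 0.1 M methylamine, then apply the supernatants and secondary antibody. Room temperature is fine for this step.

Rank the clones on these slides. If you can borrow an established ISG-70 antibody, make it your positive control, because it reports whether antibodies can get beneath the coat.

Support for the temperature effect is qualitative and narrow, and your monoclonals may differ from one another. Before discarding any, retest the leading candidates on cells fixed at 0°C and at 37°C, with and without 0.1% Triton, at one exposure. A clone that needs cold fixation but no detergent fits a shielded external epitope. Staining throughout suggests an exposed epitope, and dependence on detergent suggests an internal one, so check the specificity of such clones carefully.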